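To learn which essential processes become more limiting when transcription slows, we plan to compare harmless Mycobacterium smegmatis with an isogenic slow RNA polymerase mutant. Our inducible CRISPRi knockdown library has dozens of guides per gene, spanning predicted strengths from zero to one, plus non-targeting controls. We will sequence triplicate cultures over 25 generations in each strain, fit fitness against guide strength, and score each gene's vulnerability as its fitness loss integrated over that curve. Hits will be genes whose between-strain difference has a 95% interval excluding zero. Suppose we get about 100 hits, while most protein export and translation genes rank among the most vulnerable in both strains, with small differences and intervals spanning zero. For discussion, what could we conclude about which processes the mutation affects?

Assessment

How many of the 100 hits could be chance? With unadjusted 95% intervals, testing 400 essential genes would give up to about 20 false hits, whereas testing over 6,000 genes could give 300. Hits concentrated in related essential genes would therefore be persuasive, although isolated ones would be less so.

Could slower growth shift every score? Both strains are followed for 25 generations and have non-targeting controls, so a longer doubling time largely cancels. A general change in knockdown efficiency should move many pathways together, making it a poor explanation for selective clusters.

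Does a small difference then mean that export and translation are unaffected? I need to see how far their scores could move. Suppose fitness loss jumps from zero to a maximum of one when guide strength passes a threshold, so the integrated loss is one minus that threshold. If the mutation halves the knockdown a gene can tolerate, a threshold of 0.6 becomes 0.3, and the score rises by 0.3. For a very vulnerable gene, 0.1 becomes 0.05, and the score rises by just 0.05. The same proportional sensitization gives a sixth of the signal. With an illustrative uncertainty of 0.1, only the first is a hit.

Would dozens of guides rescue the second? Of 40 evenly spread guides, only about two would fall between those thresholds. Stronger guides deplete in both strains, since even halving growth over 25 generations reduces abundance several thousandfold. Triplicates cannot recover a difference once both counts approach zero.

I would conclude that processes with consistent hits toward greater vulnerability probably become more limiting in the mutant, while export and translation remain unresolved. I am quite sure the score risks hiding changes in genes already near its ceiling, though that does not show they changed. Before calling either process unaffected, I would compare the strains using only its weakest active guides, pooled across genes, where there is still room to see extra fitness loss.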